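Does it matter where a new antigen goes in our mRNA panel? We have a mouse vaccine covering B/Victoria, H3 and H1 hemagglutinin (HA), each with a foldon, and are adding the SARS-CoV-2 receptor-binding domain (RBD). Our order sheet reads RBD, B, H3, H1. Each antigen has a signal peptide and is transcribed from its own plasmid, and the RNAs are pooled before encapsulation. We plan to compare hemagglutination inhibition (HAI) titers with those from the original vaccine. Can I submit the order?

Submit the order as written, and run the comparison you planned.

Position matters when several antigens are translated as one foldon-linked fusion protein. In such a chain, a domain ahead of B HA can lower HAI titers against B and sometimes its neighbor, even with flanking foldons and long linkers. You would then put B directly after the signal peptide and append the RBD at the C-terminus.

Your four plasmids give four separate mRNAs, however, and sharing a lipid particle does not join their protein products. B HA already follows its own signal peptide, with no antigen upstream. The order on your sheet is just bookkeeping.

Confirm that each mRNA expresses, then immunize with the original and expanded mixtures side by side, keeping the dose of each HA mRNA the same. Measure HAI against all three strains, along with RBD-binding IgG. For each strain, subtract the original vaccine's mean log2 titer from the new vaccine's to get d, and report the ratio 2^d with its confidence interval.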